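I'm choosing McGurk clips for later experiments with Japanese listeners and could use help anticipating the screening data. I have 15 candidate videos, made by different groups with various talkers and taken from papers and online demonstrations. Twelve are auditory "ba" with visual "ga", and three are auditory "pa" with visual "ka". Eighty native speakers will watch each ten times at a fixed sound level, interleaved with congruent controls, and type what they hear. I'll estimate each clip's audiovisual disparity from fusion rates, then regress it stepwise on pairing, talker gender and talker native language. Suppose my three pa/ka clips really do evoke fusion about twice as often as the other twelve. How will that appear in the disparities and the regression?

Start with the direction of the scale. In the usual noisy encoding model, a listener fuses when the perceived disparity falls below their threshold, so more fusion means lower estimated disparity. The conversion is nonlinear, so doubling fusion need not halve disparity. As a rough illustration, 30% versus 15% fusion corresponds to about half a standard deviation on a probit scale. Japanese listeners may fuse relatively rarely, but a floor would only erase the contrast if almost nobody fused. With 800 trials per clip, your rates should be adequately measured.

The tighter limit is that your regression has fifteen observations, only three of them pa/ka. For twelve versus three, the group difference needs to be roughly 1.4 times the standard deviation among clips within a pairing to reach conventional significance. Clips from assorted sources can vary considerably, so a real twofold difference could miss that threshold, and extra listeners would help little.

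Pairing could also travel with talker or recording quality. If all three pa/ka clips share a source, gender or native language, stepwise selection might credit a correlated predictor. That would require substantial overlap, which you can check in your clip list now. It would affect your explanation of the difference, but those clips would still be the better fusers.

Expect the three pa/ka clips to sit towards the low-disparity end, perhaps alongside the best ba/ga clips. With pa/ka coded as 1 and ba/ga as 0, the pairing coefficient should be negative, and pairing is the likeliest predictor to enter first, provided the scatter among clips is moderate. Nothing in your supposition predicts an independent gender or language effect. You can reasonably choose the low-disparity clips for strong fusion, while treating the pairing effect as a description of this particular set.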